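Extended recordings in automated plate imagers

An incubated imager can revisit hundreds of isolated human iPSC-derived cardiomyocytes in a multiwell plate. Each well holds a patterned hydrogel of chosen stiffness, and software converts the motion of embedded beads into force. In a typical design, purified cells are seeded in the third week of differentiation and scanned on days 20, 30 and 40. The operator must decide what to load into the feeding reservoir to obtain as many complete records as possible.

Fill the reservoir with the lactate purification medium, and use it until the last scan. It consists of glucose-free RPMI 1640, glutamine, B27 with insulin and 4 mM sodium DL-lactate. No interval in glucose is required. Restoring glucose improves size and force at the first scan, but brings later weakness and earlier death, chiefly in the stiffest wells.

Selection begins near day 12 and takes about four days. Seed near day 17, including 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours, and program exchanges every second day. Register about three times the number of cells finally needed in soft wells, with a larger, piloted excess in stiff wells. Scan under 1 Hz pacing and confirm capture. Express each cell's force relative to its first scan, then report the geometric mean and the fraction retained.

Support for this practice is narrow, and experience varies among laboratories. Devote an initial plate to both media at every stiffness, and judge it only after day 40.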